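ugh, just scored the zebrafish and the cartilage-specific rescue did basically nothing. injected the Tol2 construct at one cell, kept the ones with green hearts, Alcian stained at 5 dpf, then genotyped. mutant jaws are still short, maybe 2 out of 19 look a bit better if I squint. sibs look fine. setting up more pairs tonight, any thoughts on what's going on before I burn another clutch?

My bet is mosaicism. Injected fish often carry Tol2 in only a minority of chondrocytes, probably too few to lengthen a jaw, and a green heart says little about cartilage. I wouldn't count 2 out of 19 either way.

Only repeat it tonight if you can see which cells express. If the protein is tagged, sort for jaw fluorescence at 3 dpf, image live, and track individuals through genotyping. Better cell shape or stacking within positive patches would suggest rescue even in a short jaw. Without a tag, run an in situ for the transgene on a few embryos.

If expression is sparse, use fresh transposase mRNA, about 25 pg with 25 pg of plasmid, injected into the cell itself. If it's absent, check the construct and promoter. Measure Meckel's length and ceratohyal angle blind, since squinting will miss partial rescue.

Broad expression without rescue suggests that the promoter comes on too late, or that the gene is needed elsewhere. A col2a1a driver would miss an early neural crest requirement, so try sox10, with ubi as a positive control for the coding sequence.

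The best use of tomorrow's clutch is to raise injected fish from a het outcross. Screen for founders in about three months and test two or three stable lines, where a negative result will mean something.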